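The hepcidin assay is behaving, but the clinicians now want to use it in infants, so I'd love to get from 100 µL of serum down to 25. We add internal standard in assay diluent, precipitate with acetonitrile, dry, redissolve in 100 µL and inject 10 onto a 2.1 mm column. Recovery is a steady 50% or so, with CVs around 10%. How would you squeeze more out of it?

I'd start by redissolving in 25 µL and still injecting 10. You currently inject only a tenth of the extract, so this puts the same amount of hepcidin on the column from a quarter of the serum, with the same matrix load. Scale the diluent, internal standard and acetonitrile down fourfold too. If 25 µL is awkward, use 50 and inject 20, which a 2.1 mm column should handle if the solvent is no stronger than your starting mobile phase.

The main risk is adsorption, since hepcidin is sticky and surfaces matter more at small volumes. Use small low-binding tubes and tapered polypropylene vials, mix for ten minutes to redissolve, spin down and check the needle depth.

A steady 50% recovery is acceptable, but if you need more signal, compare samples spiked before precipitation, before drying and after redissolving against a neat standard. For loss in the pellet, try acidifying the acetonitrile with 1% formic acid. If your diluent is saline or buffered, also compare it with plain water at a final 60% acetonitrile, since salt can push small proteins into the pellet, though a peptide as small as hepcidin may be unaffected. For loss on drying, stop short of dryness or redissolve with 0.1% formic acid and as much acetonitrile as peak shape allows, often 10 to 20%. If suppression dominates, move to HLB microelution, eluting in 25 to 50 µL and diluting with water instead of drying. A 1 mm column could add sensitivity, but I'd keep it in reserve because it demands more of the plumbing.

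Agree the required quantification limit with the clinicians, since iron-deficient infants can have very low hepcidin. Verify it at the new volume, aiming for CV and bias within 20% there and 15% above, and compare about 40 samples at both volumes using adult leftovers. Include haemolysed and icteric material and the actual collection tubes, especially for heel pricks. They will also need age-specific reference intervals.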